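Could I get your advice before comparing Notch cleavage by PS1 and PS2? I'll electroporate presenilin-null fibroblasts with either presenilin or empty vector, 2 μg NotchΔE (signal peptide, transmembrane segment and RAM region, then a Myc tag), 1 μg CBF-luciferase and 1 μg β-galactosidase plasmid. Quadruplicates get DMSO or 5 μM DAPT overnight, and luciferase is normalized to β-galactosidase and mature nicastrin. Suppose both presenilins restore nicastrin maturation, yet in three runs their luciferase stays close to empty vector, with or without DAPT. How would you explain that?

Most likely your Notch construct can't activate the reporter, even when it is cleaved normally. As described, it ends after RAM, so the released fragment lacks the ankyrin repeats and everything beyond them. RAM can bind CBF1, but the ankyrin repeats are needed to recruit Mastermind and switch on transcription.

That would account for the whole pattern. Nicastrin matures, so both presenilins are assembling into complexes. DAPT changes nothing because there was no cleavage-dependent luciferase to lose. These runs therefore say nothing about how well either presenilin cuts Notch, and normalizing won't recover that information.

I'd check the plasmid map, then switch to a NotchΔE that retains RAM and the ankyrin repeats, ideally with the whole intracellular domain. I'd also include a plasmid expressing the free intracellular domain, which should drive luciferase regardless of presenilin or DAPT and so confirm that the reporter works. If you want to keep the present construct, measure cleavage directly by Western blot, looking for a smaller Myc-tagged product that requires presenilin and disappears with DAPT.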